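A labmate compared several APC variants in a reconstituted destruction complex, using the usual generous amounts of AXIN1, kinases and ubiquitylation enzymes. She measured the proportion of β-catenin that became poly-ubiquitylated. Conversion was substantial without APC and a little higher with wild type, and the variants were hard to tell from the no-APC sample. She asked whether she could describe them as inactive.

That conclusion is premature. AXIN1 with unrestrained kinases leaves APC little room to show an effect, so partial activity disappears. She should repeat the comparison with GSK3 partially inhibited in every sample, beginning with about 5 µM CHIR-99021, 5 mM ATP and 30 minutes. Such a dose does not serve as a negative control. It mainly cuts APC-independent conversion, bringing wild-type stimulation to roughly sixfold. The best dose is uncertain, so she should titrate with and without wild type, fix the dose giving the largest reliably measured ratio, and then judge each variant's gain against wild type's.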